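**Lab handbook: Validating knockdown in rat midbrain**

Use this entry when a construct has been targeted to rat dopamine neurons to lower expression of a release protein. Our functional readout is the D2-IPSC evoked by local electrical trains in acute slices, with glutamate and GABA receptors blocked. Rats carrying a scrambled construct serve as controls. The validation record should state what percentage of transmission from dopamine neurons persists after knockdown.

1. Average three stable baseline peaks. These can include current from norepinephrine axons, which escape knockdown and inflate apparent survival.
2. In both groups, apply the α2 agonist UK14,304 (1 µM, about eight minutes) to suppress those axons, then average three peaks.
3. Switch to 1 µM idazoxan for eight minutes, because recovery argues against rundown.
4. Enter 100 × knockdown mean / control mean, using the UK14,304 amplitudes. The spared input can supply half a small residual in mice, but its share in your rats needs measuring.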